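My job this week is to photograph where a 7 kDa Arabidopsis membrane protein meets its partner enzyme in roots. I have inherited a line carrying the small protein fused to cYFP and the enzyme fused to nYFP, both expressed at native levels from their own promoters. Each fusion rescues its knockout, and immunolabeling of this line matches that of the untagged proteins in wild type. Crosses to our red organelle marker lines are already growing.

Split-YFP signal shows where the tagged proteins meet, which can mislead when a fragment covers a targeting signal or excess protein strays elsewhere. With untested fusions of something this small, I would compare both fragment assignments against all markers and vary terminus and expression. Here, though, these exact fusions function, are made at native levels and sit where the untagged proteins do. That already answers the concern. I'll use the inherited pairing, image the marker crosses with the usual negative and single-color controls, and report the location I see.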